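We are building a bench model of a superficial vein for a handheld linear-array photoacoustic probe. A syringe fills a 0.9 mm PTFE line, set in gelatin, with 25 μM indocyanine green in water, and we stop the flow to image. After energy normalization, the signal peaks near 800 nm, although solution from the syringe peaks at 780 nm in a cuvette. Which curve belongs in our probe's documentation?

Readings like these can arise when ICG leaves the water and coats the PTFE, apparently forming aggregates. The probe then sees altered dye, whose spectrum lies further red and has more evenly matched bands. Normalizing for energy leaves that change intact.

Before documenting either curve, lay four identical lines at equal depth, holding ICG, water, copper sulfate and nickel sulfate. Match the absorbers' peak absorbances and record their cuvette spectra.

Image across the lines. Signal confined to the ICG wall, beside filled sulfate lumens, supports adsorption. A linear array may show only the top and bottom of a ring, and if all absorbers look hollow, suspect bandwidth or reconstruction.

Take background-subtracted means over whole lines, walls included. At each wavelength, multiply by copper's absorbance over copper's signal. If nickel now reproduces its cuvette spectrum and ICG remains displaced, document performance with nickel and investigate the line. Don't present its curve as circulating ICG. Aggregation is an inference and the shift may vary, but flushing and rescanning can show whether dye stays behind.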